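Dear student, how often do you look at what a filter throws away?

Microbiologists who sort bacteria with a sugar-binding protein often delete species undetected in the starting mixture. Yet sorting concentrates rare cells, so some deleted species are real binders, as testing them in pure culture can reveal.

Genome analysts may accept a deletion in a single cell only if all reads from that chromosome agree. Occasional alignment errors then disqualify many genuine deletions. In both fields, a demand for perfect credentials turns away a particular kind of true case.

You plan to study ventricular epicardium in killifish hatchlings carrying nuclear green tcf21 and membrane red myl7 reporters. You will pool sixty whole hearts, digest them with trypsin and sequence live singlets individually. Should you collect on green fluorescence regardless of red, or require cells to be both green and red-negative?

Your second option treats faint red like the one dissenting read. In 96-hour zebrafish, myl7:mCherry-CAAX gives a weak, still unexplained signal in some ventricular epicardial cells, so red-negative sorting loses them and probably overstates the outflow tract. If killifish share this trait, your survey would miss part of its subject.

I favor the first option, provided you examine the doubtful cells independently, as the microbiologists should. Look through single confocal slices of intact hatchling hearts and count double positives in each region. If they are epicardial, keep them, and check their sarcomeric transcripts against cardiomyocytes for signs of doublets. Choose the stricter gate only if the epicardium lacks red signal.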